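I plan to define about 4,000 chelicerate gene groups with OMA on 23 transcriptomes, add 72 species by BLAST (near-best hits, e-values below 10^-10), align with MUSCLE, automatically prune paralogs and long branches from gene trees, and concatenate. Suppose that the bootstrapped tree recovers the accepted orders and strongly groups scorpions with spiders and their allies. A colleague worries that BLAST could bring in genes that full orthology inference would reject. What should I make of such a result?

The concern is best assessed by following a protein from one of the 72 added species. It enters a group because it resembles the OMA members. If the true ortholog was not expressed or assembled, a paralog can take its place, and a threshold of 10^-10 will not stop it. Some wrong admissions are therefore expected. The protein is then aligned and placed in a gene tree, where an ancient paralog tends to fall on a long branch or in a separate cluster and be pruned. A duplicate that arose within its own species carries the same species history and does little harm.

A few intruders will survive, particularly where they are the only copy recovered. To create a strongly supported false clade, however, they would have to pull scorpions towards spiders consistently enough to outweigh the true signal across about 4,000 groups. Errors caused by patchy transcriptomes vary by gene and species, so they mostly add noise. Recovery of the accepted orders also argues against wholesale misassignment, although it cannot certify every deeper branch.

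A more systematic risk comes from the ancient genome duplication shared by spiders and scorpions, which leaves pairs of copies that BLAST could confuse. Yet both copies descend from a single gene in that shared ancestor, so either still groups these animals together relative to lineages that diverged earlier. Mixing them could blur relationships within the clade, but is unlikely to invent it.

The result should be read as strong support for Arachnopulmonata, the grouping of scorpions with spiders and their allies, which also agrees with book lung anatomy. BLAST will probably admit some genes that OMA would reject, but after pruning they are unlikely to determine this node, and full orthology inference on all 95 species would most likely recover the same grouping.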